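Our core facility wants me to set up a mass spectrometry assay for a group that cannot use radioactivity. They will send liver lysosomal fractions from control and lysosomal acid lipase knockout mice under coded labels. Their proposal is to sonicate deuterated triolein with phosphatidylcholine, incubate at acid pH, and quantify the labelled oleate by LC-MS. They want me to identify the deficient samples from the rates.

I will build negatively charged phospholipids into the emulsion, using 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate with 300 µM triolein. Lysosomal acid lipase needs that charge for full activity. Plain phosphatidylcholine is better kept for studying the other acid lipases, and could leave knockouts reading about as high as controls. The spectrometer cannot tell which enzyme released an oleate molecule.

Support for such complete overlap is sparse, so before running coded samples I will try both emulsions on known genotypes and confirm that the charged one separates them better.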